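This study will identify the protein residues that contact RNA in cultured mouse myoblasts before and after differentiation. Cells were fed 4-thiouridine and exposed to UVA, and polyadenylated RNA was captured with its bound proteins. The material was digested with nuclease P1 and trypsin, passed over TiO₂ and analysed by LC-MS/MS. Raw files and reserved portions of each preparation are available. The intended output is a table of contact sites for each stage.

Every search will contain two mononucleotide adducts lacking H₂S: the monophosphate (+306.0253 Da) and the diphosphate (+385.9916 Da). A list based on P1's 5′-monophosphate products would exclude the latter, which can supply more identifications than any other form.

A pilot will assess dinucleotides, further HPO₃ and retained H₂S, and only well-supported extras will be carried forward. Adducts will be cleavable and unrestricted by residue, with three missed cleavages allowed. Fragment remnants will be selected for the highest match count at 1% false discovery rate.

Protein phosphorylation will be searched separately. Since a monophosphate on a phosphopeptide mimics the diphosphate exactly, reported sites will require several fragments excluding phosphate on serine, threonine and tyrosine.

Reserved material will receive lambda phosphatase, which has little activity on nucleotides. We expect ordinary phosphopeptides to be depleted while the diphosphate remains, placing the extra phosphate on the nucleotide. Loss of both would point to phosphopeptides.

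The diphosphate's prevalence is not established in myoblasts, so we will report adduct frequencies for each stage.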